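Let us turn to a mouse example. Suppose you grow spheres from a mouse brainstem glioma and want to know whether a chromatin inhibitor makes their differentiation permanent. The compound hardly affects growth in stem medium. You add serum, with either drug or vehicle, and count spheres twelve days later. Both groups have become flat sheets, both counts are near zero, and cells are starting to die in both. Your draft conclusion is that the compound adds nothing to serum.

The cells were only starting to die when you counted. That timing matters, because in some glioma cultures rare survivors rebuild floating spheres after two or three weeks of death. You asked about permanence, yet you stopped before the vehicle group could escape.

So start again with a million serum-naive cells per T25, in 10% serum without B27 or growth factors. Maintain drug or vehicle, replace half the medium twice weekly, give back the floating cells, and do not passage. At four to five weeks, count floating spheres in ten random fields per flask, in three independent experiments. Regrowth with vehicle alone would overturn your draft conclusion.

When you measure markers, keep spheres and attached cells in different tubes, since attached vehicle cells may look just like treated ones. At eight to ten weeks, replate each fraction in drug-free stem medium and watch a month for recovery.

This behavior is known mainly from human H3K27M lines, so pilot your mouse cells first. If vehicle flasks produce nothing within a few months, sphere counts cannot answer your question.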